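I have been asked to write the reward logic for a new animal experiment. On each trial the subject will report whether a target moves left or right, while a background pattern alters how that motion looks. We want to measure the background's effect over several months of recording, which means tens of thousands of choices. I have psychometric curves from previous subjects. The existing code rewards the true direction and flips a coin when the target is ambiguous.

What would I learn if I were working for these rewards? Outside the coin-flip trials, the background would push most of my errors to one side. Leaning against each background would earn me more, so over weeks my measured illusion would shrink even if I saw the same thing. Always or never paying on ambiguous trials leaves that incentive intact. I need the rewarded answer to switch where the animal's percept switches.

I'll first train stable, unbiased choices with a neutral background, then keep those trials interleaved, since one curve cannot distinguish perception from a side preference. All contexts go into one fit:

Pr(right) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Here x is direction, Φ the cumulative normal, λ the lapse rate, S_c sensory noise, D a shared decision bias, and P_c the perceptual shift, zero for neutral.

Flat priors would let the boundary lurch for hundreds of trials. I'll give each P_c its own Gaussian from previous subjects, D a zero-centered Gaussian, and S_c gamma priors.

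Each day's boundaries start at the prior means. Once every condition has appeared, I'll update after each trial, rewarding "right" above the posterior mean of P_c and "left" below. D stays out, so side habits remain costly. Where possible, stimuli will be centered on each boundary.

Between sessions I'll refit the priors hierarchically against display settings, with widths that include daily variation.

Before training, the code must recover known shifts from simulated reward learners, even with priors two standard deviations wrong. Afterward, I'll regress daily final estimates minus a time-independent model's predictions on session number, watching for shrinkage.

I am assuming that neutral is perceptually unbiased, D really is shared, and estimation outruns the animal's learning. Earlier compensation would pass for perception. Animal evidence is thin, and stability alone won't prove accuracy.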